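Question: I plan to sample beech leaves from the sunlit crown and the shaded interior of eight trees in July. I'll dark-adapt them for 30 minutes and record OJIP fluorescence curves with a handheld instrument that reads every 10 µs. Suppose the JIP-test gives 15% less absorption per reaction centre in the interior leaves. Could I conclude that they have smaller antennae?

Best answer: Your instrument infers that number by taking the organisation of the photosystems as given. Anything a model isn't allowed to vary gets charged to the quantities that can. In protein work, a fit allowing only folded and unfolded states can overstate a gain in overall stability, probably because it counts one helix's tightening as a change in the whole molecule.

Here the given is that photosystem II units work independently. If they exchange excitation, fluorescence starts rising more slowly, and every flux per centre comes out low. Better-connected interior leaves could therefore pass for leaves with smaller antennae.

In orchids, growth light appears to alter connectivity enough to reverse such a comparison. For beech that's only a suspicion, but your traces let you check. Export the readings at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm). Calculate the curvature C = (WE−W)/[VJ×W×(1−WE)], where W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50).

Multiply each leaf's fluxes by its own 1 + C and test both versions, since the meaning of the curvature is still debated. If C is similar in both positions, your gap should survive. If the gap closes or flips, report that it depends on the connectivity model.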